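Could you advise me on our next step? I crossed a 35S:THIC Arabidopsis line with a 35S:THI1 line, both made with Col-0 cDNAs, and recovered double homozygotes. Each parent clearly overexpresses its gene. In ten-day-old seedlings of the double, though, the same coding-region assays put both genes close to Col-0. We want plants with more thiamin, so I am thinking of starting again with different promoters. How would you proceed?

Hold off on recloning, because your double may already exceed wild-type free thiamin tenfold. Boosting both branches apparently lowers the native transcripts, even riboswitch-free THI1, which can hide active transgenes in your totals. That mechanism is unconfirmed, so test your plants.

1. Harvest RNA and metabolites together from the double, both parents and Col-0.
2. Repeat the qPCR with one primer in each construct's unique transcribed sequence. Col-0 must be negative.
3. Determine free thiamin and its mono- and pyrophosphate separately by LC–MS/MS.

Suspect silencing if transgene messages are missing and the vitamin profile matches Col-0.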